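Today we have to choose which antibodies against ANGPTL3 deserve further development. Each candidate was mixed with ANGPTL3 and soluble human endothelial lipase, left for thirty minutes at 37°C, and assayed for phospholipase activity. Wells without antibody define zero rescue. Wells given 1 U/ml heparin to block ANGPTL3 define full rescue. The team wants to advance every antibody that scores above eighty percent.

Before you select anything, ask what sets the top of that scale. Heparin does stop ANGPTL3 from acting, but it can also hasten the lipase's spontaneous inactivation. After thirty warm minutes, expect those wells to hold only around sixty percent of the activity of enzyme left alone. Your ceiling is too low, so a mediocre antibody can pass, and a good one can score far above one hundred.

The antibody wells contain no added heparin, and their reference must match. Call the blank-corrected rate with antibody and ANGPTL3 A, the rate with ANGPTL3 only I, and the rate of enzyme alone E. All three need the same thirty minutes. Percent rescue is then 100 × (A − I) / (E − I). If the plate lacks E, rerun it.

Please don't simply apply my sixty percent as a correction, because the evidence behind it is narrow. Follow your own enzyme over an hour with and without heparin. If you retain heparin as a blocking control, judge it against equally aged wells containing just enzyme and heparin.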